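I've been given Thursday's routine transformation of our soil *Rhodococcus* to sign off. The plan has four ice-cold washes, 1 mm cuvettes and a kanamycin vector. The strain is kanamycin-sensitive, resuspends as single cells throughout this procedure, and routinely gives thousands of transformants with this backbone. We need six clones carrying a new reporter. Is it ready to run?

Background growth would be most people's worry, but the parent is sensitive to our antibiotic.

I do notice cold handling of a soil actinomycete. Where chilling makes cells aggregate, they probably become less accessible to DNA and are pulsed unevenly. *Nocardia cholesterolicum* can clump and transform badly this way, and is better started with room-temperature washes.

For that to apply, though, the cold has to produce clumps. Our strain comes through these very washes as single cells and already transforms well. Dispersion is what should decide wash temperature, and here it supports what we do. I'll approve the plan unchanged, with all four washes on ice, and pick six colonies from the selective plates.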